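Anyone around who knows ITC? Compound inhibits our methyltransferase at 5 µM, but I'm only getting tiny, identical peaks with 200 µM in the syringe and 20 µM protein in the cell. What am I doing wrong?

Possibly nothing. Those concentrations suit a Kd near 5 µM, and tiny, identical peaks are probably just dilution heat, which a titration into buffer will confirm. I'd consider these causes, in order:

- The compound may need something from your assay. Many methyltransferase inhibitors bind only with cofactor or substrate present, so add 200 µM SAM to both cell and syringe. If yours competes with SAM, leave it out and check for copurified cofactor blocking the site (a raised A260/A280 is a clue).
- Binding may produce almost no heat at this temperature. Repeat 10 to 15 °C colder, or swap between phosphate and Tris.
- The Kd may be well above the IC50, or much of the protein inactive. Try 50 µM protein and 500 µM to 1 mM compound, if soluble, with DMSO carefully matched.
- The compound may be precipitating or inhibiting by aggregation. Spin the syringe solution to check for a pellet, and repeat the IC50 with 0.01% Triton X-100.

Start by titrating SAH into the protein, since a good curve clears both protein and instrument. Then run a thermal shift with compound, with and without SAM, to choose conditions cheaply. If ITC stays flat, switch to SPR or ligand-observed NMR.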